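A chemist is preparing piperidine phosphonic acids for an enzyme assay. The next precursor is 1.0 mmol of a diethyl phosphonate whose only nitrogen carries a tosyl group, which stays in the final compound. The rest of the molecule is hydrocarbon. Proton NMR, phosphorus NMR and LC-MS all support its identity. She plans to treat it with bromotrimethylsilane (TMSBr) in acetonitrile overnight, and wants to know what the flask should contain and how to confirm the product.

The recipe follows from what each ester does. TMSBr silylates the phosphoryl oxygen, and bromide then removes an ethyl group. This happens twice, so 1.0 mmol of diester consumes 2.0 mmol of TMSBr and gives the bis(silyl) ester along with 2.0 mmol of ethyl bromide.

Next, ask what could react with that ethyl bromide. When TMSBr also removes a Boc group, the exposed amine can be ethylated, even at room temperature without added base. That is the occasion for including 3-mercaptopropyl silica and triethylamine.

Here the only nitrogen is a tertiary sulfonamide. It survives TMSBr and is not nucleophilic under these conditions. With no amine to attack it, the ethyl bromide simply leaves on evaporation, so her ordinary procedure is right.

1. Dissolve the substrate in about 5 mL of dry acetonitrile under nitrogen, working in a fume hood.
2. Cool to 0 °C and add TMSBr dropwise. Two equivalents is the theoretical minimum, and four, about 0.53 mL, is a reasonable start that allows for moisture and the slower second cleavage.
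3. Stir overnight at room temperature.
4. Quench an aliquot in aqueous methanol and examine it by LC-MS. Each cleavage subtracts 28 mass units, so the target is 56 below the precursor. If monoester remains, allow more time or add more reagent.
5. Evaporate the solvent, excess reagent and ethyl bromide into a cold trap.
6. Stir the residue in aqueous methanol for an hour to hydrolyze the silyl esters. Concentrate, and recrystallize or use reversed-phase chromatography if needed.
7. Confirm the expected mass, a single phosphorus resonance, intact tosyl signals and loss of the O-ethyl signals.

For this compound, a peak 28 units above the target can be read in the usual way, as unfinished ester cleavage.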